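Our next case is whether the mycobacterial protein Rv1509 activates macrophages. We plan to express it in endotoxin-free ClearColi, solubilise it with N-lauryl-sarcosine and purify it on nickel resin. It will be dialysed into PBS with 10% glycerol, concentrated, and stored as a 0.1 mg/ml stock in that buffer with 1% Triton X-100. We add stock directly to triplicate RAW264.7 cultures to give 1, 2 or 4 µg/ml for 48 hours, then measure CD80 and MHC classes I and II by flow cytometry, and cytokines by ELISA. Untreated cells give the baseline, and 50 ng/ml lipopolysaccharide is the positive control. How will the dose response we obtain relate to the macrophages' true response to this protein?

Adding protein stock directly to cells assumes that the stock is concentrated and its buffer harmless once diluted. This stock is dilute and contains a membrane-dissolving detergent. Reaching 1, 2 and 4 µg/ml requires 100-, 50- and 25-fold dilutions, giving 0.01%, 0.02% and 0.04% Triton X-100.

Triton's critical micelle concentration is roughly 0.015%, and mammalian cells are permeabilised around that level. Serum binds some detergent, but is unlikely to protect cells through 48 hours at the upper doses. Glycerol, at 0.4% or less, is minor by comparison. Neither untreated cells nor the lipopolysaccharide control receives Triton, so both will look normal.

The curve will therefore mainly reflect detergent injury rising in step with protein dose. Substantial damage is likely at 1 µg/ml and extensive lysis at 2 and 4 µg/ml. Secreted cytokines will probably stay flat or fall, while dead cells bind antibody nonspecifically and expose internal MHC, potentially mimicking upregulation. The true response cannot be recovered from these data. The Triton should be removed with adsorbent beads, or omitted, and protein solubility confirmed. The experiment should then include a matched buffer control at each dose and a viability dye.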